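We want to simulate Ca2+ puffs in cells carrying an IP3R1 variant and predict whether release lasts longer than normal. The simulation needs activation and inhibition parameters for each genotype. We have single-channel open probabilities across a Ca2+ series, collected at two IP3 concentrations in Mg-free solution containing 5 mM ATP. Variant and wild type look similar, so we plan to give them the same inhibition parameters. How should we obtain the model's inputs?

Record both genotypes again at 100 µM free ATP before assigning shared parameters. The reason follows from what generates the data.

Open probability, Po, is the fraction of time a channel spends open. Ca2+ first activates and then inhibits the receptor, producing a bell-shaped curve. Free ATP tunes that curve with an EC50 near 150 µM, so your parameters describe an ATP-saturated channel. In that state, a variant with impaired inhibition can close normally at either IP3 concentration. In cells, most ATP is bound to Mg2+, so your model could omit a defect that matters there.

1. Use Mg-free pipette solution containing 100 µM Na-ATP and 1 µM IP3. Peak activity should change little.
2. Since ATP also binds Ca2+, reducing it removes buffering. Add an appropriate chelator, then calculate and measure free Ca2+ at each ATP level.
3. Since lower ATP shifts the bell rightward, sample 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+. Extend this until wild type falls, and replicate most heavily there.
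4. Keep a matched 5 mM series to assess ATP dependence. Confirm differences at 10 µM IP3, and check that the variant is silent without IP3.
5. Since the limbs reflect different processes, fit each separately to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), with asymptotes A1 and A2, half-maximal concentration K and slope p. An elevated falling limb with unchanged activation means selectively weaker inhibition.
6. Constrain the simulation with the low-ATP fits. Steady-state Po does not fix rates, so puff duration also requires kinetic information.
7. Test the predictions in cells with matched receptor expression, looking for slower puff decay, spontaneous puffs and greater agonist sensitivity.

Support for this masking is limited to one site in human type 1 homotetramers, so let your own ATP comparison decide whether it applies.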